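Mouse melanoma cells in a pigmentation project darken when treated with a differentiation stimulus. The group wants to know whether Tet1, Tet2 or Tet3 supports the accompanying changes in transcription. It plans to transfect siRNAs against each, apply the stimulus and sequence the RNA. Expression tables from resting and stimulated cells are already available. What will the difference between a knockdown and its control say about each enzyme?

The customary analysis credits every changed gene to the targeted enzyme, but siRNAs change genes even when that enzyme is missing. As a simple approximation, write a gene's response as

change = −s × k × B + off-target effect + noise,

where B is baseline enzyme abundance, k is the fraction removed and s is the gene's sensitivity. As B approaches zero, only the last two terms survive. Replication reduces the noise but preserves the off-target effect, making false targets more convincing.

B must therefore be measured, and reputation cannot supply it. Human NSD1 is broadly expressed and has reported phenotypes in HepG2, yet its transcript there reaches only about 1% of TBP or less.

For each Tet and for Tbp, calculate 1,000,000 × abundance / protein-coding total in both conditions. Values under roughly 1 are doubtful. Because B concerns protein in these particular cells, follow with western blots and RT-qPCR on the working stock, including expressing cells and a control without reverse transcriptase. Assign libraries only where a measurable baseline falls on knockdown. Spend the remainder on independent siRNAs, which share the first term but generally differ in the second.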